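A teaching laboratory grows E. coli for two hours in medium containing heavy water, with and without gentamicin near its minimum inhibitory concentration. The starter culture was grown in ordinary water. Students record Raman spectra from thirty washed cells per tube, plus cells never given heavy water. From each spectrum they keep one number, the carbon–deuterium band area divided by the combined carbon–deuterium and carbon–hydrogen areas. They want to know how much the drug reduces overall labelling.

A hasty analysis would reject the mean because gentamicin is involved, and so discard the very quantity requested. To see why, write each cell's measurement as

xᵢ = b + aᵢ + εᵢ,

where b is the unlabelled baseline, aᵢ is the biological change and εᵢ is zero-mean noise. If a fraction p shifts by +s and a fraction q by −s, then

E[x] − b = (p − q)s.

This vanishes when p equals q, however many cells respond. Nucleic-acid and protein bands can split this way near the inhibitory concentration, which calls for subtracting the control mean, classifying cells nonlinearly and voting.

Here, however, the measurement is deuterium acquired by initially unlabelled cells. Each gains some or none, so aᵢ ≥ 0 and

E[x] − b = E[a].

Nothing cancels, and the mean measures overall labelling. Average each tube, estimate b from the unlabelled cells, and calculate

reduction = 1 − (treated mean − b)/(untreated mean − b).

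Repeat with independent cultures to obtain a confidence interval.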